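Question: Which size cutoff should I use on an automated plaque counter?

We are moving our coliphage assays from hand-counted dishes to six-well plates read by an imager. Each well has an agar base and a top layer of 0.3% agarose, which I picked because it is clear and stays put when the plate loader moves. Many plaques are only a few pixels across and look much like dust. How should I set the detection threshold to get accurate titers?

Best answer: Tuning the threshold now could give you repeatable but low titers, because software cannot count plaques that never become visible. Even at 0.3%, agarose can cut plaque width by half or more compared with ordinary agar, and lose perhaps a third of the count.

Switch to 0.3% bacteriological agar. Avoid stiffening it to 0.5-0.75% for the loader, as that can reduce counts severalfold. Your phage and thin layers may behave differently, so compare 0.2%, 0.3% and 0.5% at equal volumes in replicate wells. Where counts plateau, choose the softest layer that stays put and keeps plaques separate. Then set your cutoff.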